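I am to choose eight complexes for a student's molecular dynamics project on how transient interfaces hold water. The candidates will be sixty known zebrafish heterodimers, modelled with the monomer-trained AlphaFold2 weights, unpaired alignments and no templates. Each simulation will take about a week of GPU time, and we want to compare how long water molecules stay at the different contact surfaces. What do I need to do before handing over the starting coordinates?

Water residence times will mean little if the partners start in the wrong pose, so selection matters most. I can use pTM to choose among one pair's five models. For comparing sixty pairs, though, pTM and interface pLDDT both sort right from wrong less well than interface energy does. Why energy wins is unsettled, but I don't need the reason to use it.

I'll run FastRelax with coordinate constraints on backbone and side chains, leaving ramping off. Then I'll get the cross-interface binding energy from InterfaceAnalyzer under REF15 and put the most negative at the top. My trial threshold will be −16 Rosetta units.

Other groups' results are mixed, so I need to see the advantage in my own hands. I'll put about 25 related solved complexes through the same pipeline, grade them by CAPRI criteria, test the threshold, and compare ROC AUCs for energy, interface area and both confidence scores. If nothing simpler clearly keeps up, the student gets the eight passing complexes with the best energies.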